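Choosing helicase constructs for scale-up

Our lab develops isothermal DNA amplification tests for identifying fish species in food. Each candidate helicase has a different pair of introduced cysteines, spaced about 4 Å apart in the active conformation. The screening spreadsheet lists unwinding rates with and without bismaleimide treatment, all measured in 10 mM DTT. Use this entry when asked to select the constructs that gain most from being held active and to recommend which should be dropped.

Do not rank candidates from the existing ratios. Closely spaced cysteines can form a spontaneous disulfide that holds the active shape and may persist in 10 mM DTT. An excellent construct can then appear to gain nothing.

1. Treat every untreated rate as potentially that of locked enzyme. If a fraction f is already locked, activities are additive and both locks work equally well, the measured gain is at most 1/f. Differences in oxidation could therefore decide the ranking. When repeating assays, try 10–500 nM enzyme and read within the first minute to catch fast unwinding.

2. Make a fresh reference for each construct. Reduce it fully, remove the reductant and add bismaleimide at once, because oxidized cysteines cannot react with maleimides.

3. Test each reference, its untreated partner and wild type with 0, 10, 25, 50, 100 and 150 mM fresh DTT. This is the decisive step. DTT leaves the chemical link intact, so selective loss in the untreated partner signals a disulfide, while shared losses suggest general inhibition.

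4. Find the lowest concentration and shortest exposure that bring the untreated/crosslinked ratio to a low plateau, since harsher treatment adds no benefit. Begin with 100 mM, pH 8, for 30–60 minutes at room temperature. This recipe is unvalidated. Opening may require over 50 mM, but that figure derives from one helicase in an assay normally run at 65 °C.

5. Hold both samples at the selected concentration during measurement, so the bond cannot reform. If the assay fails there, substitute a single-cysteine variant of the same background, which cannot make that bond.

6. Verify the redox state in the final mixture, because activity is only indirect evidence. Quench with acid, alkylate under denaturing conditions and analyze by mass spectrometry.

7. Rank by crosslinked rate divided by verified unlocked rate. Drop candidates only after this recalculation.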